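A guanine read as uracil looks like a mutation. In viral RNA from artificial bloodmeals, such changes can appear thinly across the genome, probably through oxidation. They survive quality filtering and make the virus population seem more varied than it is.

Similarly, attempts to disrupt malaria parasite genes sometimes fail for technical reasons. If every failure is labelled an essential gene, a largely dispensable gene family can yield more false labels than true ones. In each case, many ordinary items feed a small error rate.

**Worked case**

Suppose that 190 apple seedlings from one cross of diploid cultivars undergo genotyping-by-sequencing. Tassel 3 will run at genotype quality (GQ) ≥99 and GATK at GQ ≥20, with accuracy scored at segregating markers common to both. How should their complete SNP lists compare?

One discrepant observation can put an item on these lists, so mistakes among the uniform majority may rival the real entries. Monomorphic sites resemble the unmutated bases and dispensable genes, and false heterozygotes promote them to SNPs. Similar accuracy scores could thus conceal very unequal inflation.

In cassava, Tassel can give some thirtyfold more spurious SNPs at these settings, an excess that shared segregating markers miss. For apple this is only a suspicion. To settle it, classify every site by observed heterozygosity: AA×AA below 0.2, AA×aa above 0.8, and otherwise AA×Aa or, if minor allele frequency exceeds 0.37, Aa×Aa. Tally impossible genotypes for each class, including all minor-allele calls in AA×AA, and compare callers at matched yield.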